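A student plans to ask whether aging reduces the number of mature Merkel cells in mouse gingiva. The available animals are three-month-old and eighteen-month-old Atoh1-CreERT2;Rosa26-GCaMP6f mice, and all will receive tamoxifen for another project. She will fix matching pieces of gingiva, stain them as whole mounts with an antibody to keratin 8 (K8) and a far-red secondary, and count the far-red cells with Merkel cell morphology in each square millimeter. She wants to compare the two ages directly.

**Question 1. When does this cross give a misleading picture of oral Merkel cells?**

It misleads when the reporter is used to identify them. In adult gingiva and hard palate, most of the GCaMP6f label lies in K8-negative cells, and only about a third of Merkel cells carry it. Counting green cells would therefore include many wrong cells and miss many right ones. An experiment that needed a live Merkel cell label would call for VGLUT3-Cre, verified by K8 staining.

**Question 2. What identifies a Merkel cell in her experiment?**

The antibody does. K8 marks mature Merkel cells whether or not they have recombined the reporter, and she reads it in a separate channel. The source of the extra green label is unproven, but no explanation of it would alter her count.

**Question 3. Should she change mice or correct her numbers?**

She needs to do neither. She should count the K8-positive Merkel cells, green or otherwise, divide by the area examined, and compare the densities between ages as planned.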